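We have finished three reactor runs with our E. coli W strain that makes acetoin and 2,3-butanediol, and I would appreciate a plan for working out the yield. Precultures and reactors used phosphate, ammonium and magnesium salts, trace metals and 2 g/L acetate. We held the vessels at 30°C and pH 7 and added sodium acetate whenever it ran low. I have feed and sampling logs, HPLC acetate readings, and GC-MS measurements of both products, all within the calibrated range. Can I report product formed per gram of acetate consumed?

Most people would first divide total product by acetate consumed, and for your runs that is correct.

That ratio misleads when the medium contains a substantial second carbon source. Several grams per litre of yeast extract can support growth and supply nearly all the diol. One then needs an acetate-free control to see the problem, and a defined medium, usually with a starting dose of aspartate plus vitamins, to overcome it. Your reactors and precultures received no organic feed except acetate, so there is no supplement contribution to remove. Proceed as follows.

1. Put all acetate figures on the same basis. If the feed was weighed as a sodium salt, convert it to acetate mass, allowing for any water of hydration.

2. Calculate acetate consumed as the starting mass plus everything fed, minus the mass remaining and the mass withdrawn in samples. Use the actual volume at each time, because feeding and pH control dilute the broth.

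3. Add acetoin and 2,3-butanediol together at each time point, including all butanediol peaks. The cells interconvert these products, so either one alone can give a false trend.

4. Calculate product formed as the final combined mass plus the mass withdrawn in samples, minus any present at inoculation.

5. Divide product formed by acetate consumed, using the same time interval for both. Do this separately for each run, and then report the mean and standard deviation.

6. Compare the answer with the theoretical maximum of 0.25 mol/mol, or about 0.37 g/g. Expect to be well below it, because growth and maintenance use much of the acetate. A value above it points to an error in calibration or bookkeeping.

State the medium composition and harvest time alongside the result. Your existing measurements are enough to report it as a yield on acetate.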